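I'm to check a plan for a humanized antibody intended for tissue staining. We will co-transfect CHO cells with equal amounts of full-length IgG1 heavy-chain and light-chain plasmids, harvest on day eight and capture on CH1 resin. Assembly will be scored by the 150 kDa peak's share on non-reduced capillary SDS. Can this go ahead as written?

I'd be naming a species from one coordinate, which overcounts it if another falls at the same place. A drug crystal can be mistaken for amorphous material that way, when both share a Raman band.

The candidate here is heavy-chain homodimer, since some humanized heavy chains get past the chaperone BiP and are secreted self-paired even during co-transfection. In Fab production, that dimer and the product both weigh about 50 kDa, and capture and melting can't tell them apart either.

But concealment needs matching sizes, and our heavy chains are full length. Two make about 100 kDa, well resolved from 150 kDa IgG by the planned method. Any homodimer would already be counted separately, so I'll approve the plan unchanged.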